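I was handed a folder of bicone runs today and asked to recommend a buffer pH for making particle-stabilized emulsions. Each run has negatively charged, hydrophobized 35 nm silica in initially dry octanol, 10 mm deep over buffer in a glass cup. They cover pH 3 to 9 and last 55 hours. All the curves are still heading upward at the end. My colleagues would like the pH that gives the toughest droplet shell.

I could pick the tallest curve, but that assumes each one describes a shell. Why would none level off? The interface is probably negative over much of this range, so it may repel the silica. The particles are also dense and sit above it. If they fall, the bicone will feel them whether or not they attach.

Stokes' law gives only about ten micrometers a day, but that is for single particles. The octanol has spent two days absorbing water, which could produce fast-sinking aggregates. My instinct is to presaturate it, yet that would expose the silica to water from the first minute. I could get an even earlier rise and mistake it for confirmation. Support for this mechanism is indirect and narrow, so I need to see how our batch behaves.

I'll start with dispersions in dry, partly wet and saturated octanol, plus dry octanol over each buffer. They go in glass, 10 mm deep, because plastic tubes might hide the settling. I'll photograph the haze and assay the supernatant through all 55 hours.

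Then I'll calculate N ≈ ΔcH/(0.6ρd), the number of deposited monolayers, from lost mass concentration Δc, depth H, silica density ρ and diameter d. Even 0.1 mg/mL lost would mean about 20 layers. If water drives the loss, I'll keep only the early part of runs begun with dried oil, before appreciable deposition, and disregard late amplitude sweeps as measures of shell strength.

Next I need independent evidence of attachment. I'll measure pendant drop tension across the pH range against particle-free blanks, with positive silica as a control if available. A decrease counts once I've excluded impurities. Flat tension could conceal sparse adsorption, but together with haze and no plateau I'll call it probable sedimentation, with no evidence of spontaneous adsorption.

That verdict wouldn't rule out emulsions, because vigorous mixing can push these particles past the barrier. I'll base my recommendation on emulsions mixed identically at each pH and watched for coalescence.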